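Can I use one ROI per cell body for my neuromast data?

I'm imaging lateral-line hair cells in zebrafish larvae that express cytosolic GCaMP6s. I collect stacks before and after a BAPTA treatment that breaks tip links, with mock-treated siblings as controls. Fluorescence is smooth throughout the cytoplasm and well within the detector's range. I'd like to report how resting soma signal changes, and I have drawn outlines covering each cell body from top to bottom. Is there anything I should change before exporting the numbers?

Best answer: Keep your whole-soma outlines and export the measurements. Restricting them to the basal half matters when hair cells are loaded with an AM ester such as Fluo-4 AM, because apical organelles seem to retain dye that stays bright and masks the decline. Your cells make their own cytosolic GCaMP, so there is no dye-loading step to cause that problem, and you see no puncta.

Subtract background, calculate each cell's after/before ratio of mean intensity, and average within each larva. Then compare the BAPTA larvae with their mock-treated siblings.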